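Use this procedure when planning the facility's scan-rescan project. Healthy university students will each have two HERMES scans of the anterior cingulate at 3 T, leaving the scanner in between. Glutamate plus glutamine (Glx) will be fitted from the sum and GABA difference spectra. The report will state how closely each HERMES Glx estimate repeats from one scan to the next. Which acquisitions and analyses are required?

1. Identify the claim, because it determines the data needed. In young adults at 3 T, HERMES Glx does not reliably order people as short-echo-time PRESS does, even after rescaling. Labs differ on this, so anyone substituting it should check rank correlation in their own same-voxel paired scans. This project concerns only HERMES itself, so PRESS is unnecessary.
2. Match voxel placement and processing across scans, so that procedural changes do not inflate the variation.
3. Collect both HERMES scans as planned and report repeatability for each spectrum, since that answers the question directly.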